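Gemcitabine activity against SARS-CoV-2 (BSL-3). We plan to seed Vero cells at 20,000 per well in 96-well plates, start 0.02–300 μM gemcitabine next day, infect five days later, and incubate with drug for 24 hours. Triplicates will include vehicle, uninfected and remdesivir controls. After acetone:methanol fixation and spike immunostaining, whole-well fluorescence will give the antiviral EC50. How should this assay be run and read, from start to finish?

Your final number is spike fluorescence per well, which depends on how many cells are there to make spike, how much each makes, and how much stays on the plate.

Start with the cells. Gemcitabine is phosphorylated and trapped inside them, where it blocks DNA synthesis. Some is deaminated to a much weaker product, but the arrest can outlast the parent drug. Over 24 hours alone, Vero cell loss would probably be modest. Your schedule, however, gives five days of exposure before infection and six in total. Vehicle wells will grow to a packed monolayer, while treated cells arrest, enlarge and progressively die. A twofold deficit could halve the signal without any specific antiviral action, and a deficit that large or larger is likely across much of your range.

At infection, the same inoculum therefore meets different numbers of cells in different physiological states. Of the spike subsequently made, some leaves in virions and some leaves with damaged cells during washing and fixation. Staining captures only what remains, and whole-well reading cannot distinguish fewer cells from less infection. Uninfected controls establish background, and remdesivir shows that inhibition is detectable, but neither exposes this loss.

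As planned, expect a convincing curve that mixes host-cell depletion with antiviral activity and probably overstates potency. I would add drug the day after seeding, about an hour before infection, and fix 24 hours after infection using your validated inactivation procedure. Keep vehicle constant and run an uninfected viability plate with identical doses and timing. Add a nuclear stain, image the wells, and fit the percentage of spike-positive cells relative to vehicle, using doses that retain roughly 80% or more of the cells. Report EC50 alongside cell counts and the matched CC50. If five-day pretreatment is essential, run it separately with six-day toxicity measurements, since normalising to cell number cannot correct for unhealthy survivors.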